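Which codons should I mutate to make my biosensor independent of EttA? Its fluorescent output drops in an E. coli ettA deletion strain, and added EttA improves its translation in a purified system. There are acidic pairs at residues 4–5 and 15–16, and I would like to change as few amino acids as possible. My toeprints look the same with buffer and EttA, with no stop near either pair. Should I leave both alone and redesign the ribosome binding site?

Keep both pairs on your shortlist. Toeprinting sees only ribosomes that remain bound, and early acidic residues can destabilise them, probably causing release. Your gel therefore cannot exclude either site.

Before choosing the final mutation, repeat the assay with EttA-EQ2. Its two catalytic glutamates are replaced by glutamines, so it binds ribosomes but cannot hydrolyse ATP and let go. You will get a start-codon band, but enough ribosomes can travel onward to be trapped at the troublesome motif.

Run buffer, active EttA and EttA-EQ2 on your original template and on controls with each pair changed to asparagine or glutamine. Begin at 5 µM protein, reducing the mutant if you see only initiation. Include retapamulin markers, ladders and samples without ribosomes.

Look for an internal EQ2 band that disappears when one pair is neutralised. Its P site is roughly 15–16 nucleotides upstream. Mutate that pair's residues individually, then compare biosensor output with and without ettA. Let that result choose your construct, because trapping has been tested on few messages and position alone does not identify the responsible residue.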